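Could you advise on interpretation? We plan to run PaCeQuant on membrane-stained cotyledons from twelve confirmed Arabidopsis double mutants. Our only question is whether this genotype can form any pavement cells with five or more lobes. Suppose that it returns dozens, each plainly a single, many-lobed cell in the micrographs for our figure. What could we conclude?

You are working from only what a processing step lets through, and such steps can lose the very thing sought. Spinning small vesicle preparations, for example, can make a working carrier look inactive, probably through poor recovery. PaCeQuant can similarly make a more-lobed genotype resemble wild type, probably because it under-detects large, complex cells.

For that loss to mislead, however, your claim must depend on an absence, a frequency or an average. Yours is that certain cells exist. The program may well miss some, but no omitted cell can undo one that is visible in your micrographs.

Run the analysis as planned, and show representative cells with the number of plants they came from. You could conclude that the double mutant remains capable of forming pavement cells with at least five lobes.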